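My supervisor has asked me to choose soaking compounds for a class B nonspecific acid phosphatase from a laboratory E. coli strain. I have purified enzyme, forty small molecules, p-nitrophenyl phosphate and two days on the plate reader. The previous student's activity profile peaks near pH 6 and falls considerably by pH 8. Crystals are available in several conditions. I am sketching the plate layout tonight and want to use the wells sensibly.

The tempting layout fills every well with acidic buffer and spends the spare space on extra doses. However, that activity profile says nothing about where ligands inhibit best. A useful compound could look weak, or even stimulatory, near the optimum and still inhibit at pH 8. My spare wells should go to a second pH first.

Each compound gets replicate wells at 100 µM in acetate at pH 5.6 and Tris at pH 8, with separate vehicle controls and enzyme-free blanks. I will check linearity first and give the alkaline reactions more time or enzyme. All samples get an NaOH quench before reading at 405 nm, since nitrophenol colour varies with pH.

For each buffer, I will divide the blank-corrected compound rate by the vehicle rate, keeping the two ratios separate. Only compounds that inhibit in neither can go. Support for outright reversal is slim, so I am testing for it without assuming it. Hits need substrate and inhibitor titrations, Km at each pH and a second buffer. Then I will favour crystals grown near the inhibitory pH.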